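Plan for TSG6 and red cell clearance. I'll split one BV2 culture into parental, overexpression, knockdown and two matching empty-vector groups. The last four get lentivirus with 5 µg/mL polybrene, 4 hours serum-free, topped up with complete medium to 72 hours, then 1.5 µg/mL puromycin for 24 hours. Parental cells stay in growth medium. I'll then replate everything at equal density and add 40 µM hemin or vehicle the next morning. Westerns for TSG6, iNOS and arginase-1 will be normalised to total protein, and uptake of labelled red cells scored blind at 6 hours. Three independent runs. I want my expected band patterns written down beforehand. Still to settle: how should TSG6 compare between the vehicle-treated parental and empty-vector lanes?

An empty vector carries nothing directed at TSG6, so any difference from parental cells would have to come from handling. TSG6 is induced by inflammatory signalling, and microglia can sense lentiviral nucleic acids and material carried over in the viral stock. To shift the baseline, however, that response would have to persist for about five days, through medium changes, replating and several divisions. Responses to a replication-defective vector generally peak within the first day or two, and TSG6 is secreted, so little protein from an early burst should remain in the lysate.

Polybrene and serum withdrawal are also absent from the parental history. Polybrene binds anionic surface glycosaminoglycans, which TSG6 also binds, and could alter its retention or promote red cell sticking. But 5 µg/mL is an ordinary dose, diluted after four hours and removed about two days before measurement. The brief serum withdrawal is more remote still. Neither is likely to move the band appreciably.

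Puromycin is the most recent stress. Resistant cells inactivate it, but they may engulf dying neighbours, and 24 hours may leave some untransduced survivors. Replating removes the drug and most debris, while equal seeding of viable cells removes density differences. Unless killing is extensive and the survivors remain visibly unhealthy, the effect should be modest. Incomplete selection would mainly weaken the overexpression and knockdown.

The expectation to record is that TSG6 will be approximately equal in the vehicle-treated parental lane and both empty-vector lanes after total-protein normalisation, probably as a modest band near 35 kDa. The overexpression lane should be stronger and the knockdown lane weaker, each judged against its own empty vector, which also accounts for any small residual effect of transduction.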